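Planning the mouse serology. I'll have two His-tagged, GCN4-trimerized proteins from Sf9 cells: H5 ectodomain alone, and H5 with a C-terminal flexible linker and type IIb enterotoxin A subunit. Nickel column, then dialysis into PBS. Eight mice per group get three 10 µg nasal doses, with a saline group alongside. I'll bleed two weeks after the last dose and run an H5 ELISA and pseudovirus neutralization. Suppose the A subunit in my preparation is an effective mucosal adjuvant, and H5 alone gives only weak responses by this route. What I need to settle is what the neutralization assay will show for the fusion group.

I first need to know whether the fusion presents the same H5 as the comparator, because an adjuvant could boost antibodies to misfolded protein without giving much neutralization. The receptor-binding site and the main neutralizing epitopes lie on the head, roughly 10 nm or more from the C-terminal end where the A subunit is attached. Both proteins have GCN4 to hold the trimer together, and the flexible linker lets the partner fold separately. Some shielding of the lower stem is conceivable, but abolishing neutralization would require extensive disruption of the heads, and I see no reason to expect that from this design.

Next I ask whether equal doses really are equal. Adding an A subunit of roughly 28 kDa to an H5 chain of roughly 65 to 70 kDa means that 10 µg of fusion supplies about 7 µg of H5. That difference does not cancel, but it works against the fusion and is small beside the severalfold or greater gain I would expect from an effective mucosal adjuvant.

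I also wonder about antibodies to the His tag, GCN4 and insect glycans. The adjuvant could raise these selectively, inflating the ELISA if the coating antigen shares those features. A pseudovirus made in mammalian cells with full-length H5 lacks the tag and zipper and carries mammalian glycans, so these antibodies should contribute little to neutralization. Three nasal doses with an effective adjuvant should also induce serum IgG, and two weeks after the last is a suitable time to find it.

I therefore expect the fusion group's sera to neutralize a matched H5 pseudovirus, with titres clearly above those from H5 alone, broadly following the ELISA. H5 alone should give low or undetectable titres, and saline should remain at background. The exact size of the gain will have to come from the assay.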